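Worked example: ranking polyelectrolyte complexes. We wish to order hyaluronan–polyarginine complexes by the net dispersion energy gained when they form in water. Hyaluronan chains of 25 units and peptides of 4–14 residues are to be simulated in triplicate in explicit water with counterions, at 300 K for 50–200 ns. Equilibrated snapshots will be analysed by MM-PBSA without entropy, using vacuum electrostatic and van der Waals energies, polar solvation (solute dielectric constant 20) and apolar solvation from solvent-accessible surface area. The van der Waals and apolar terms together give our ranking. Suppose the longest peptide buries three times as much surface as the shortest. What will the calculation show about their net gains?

I first need to work out what a net gain includes. When peptide and hyaluronan meet, they gain dispersion contacts with each other, but each loses contacts with the water that covered those surfaces. The released water also gains contacts with other water. The net change is the balance of all three.

The vacuum van der Waals term counts only the solute contacts, so it grows roughly with buried area. Does the apolar term subtract the lost attraction to water? In the usual surface-area model, it is a small positive coefficient multiplied by the change in area. Binding reduces area, so this term is also favourable. Its coefficient lumps cavity formation and dispersion together, usually from hydrocarbon hydration data, and cannot isolate the dispersion lost here. The polar term is electrostatic, so the dielectric constant of 20 repairs nothing. The explicit water shapes the snapshots but is stripped before scoring.

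How large is the omission? Water, sugars and peptides have broadly similar polarizability per volume, so I expect the lost solute–water attraction to be comparable to the attraction gained. The true net value is a much smaller remainder, sensitive to packing, and could have either sign. Nor will the error cancel between peptides, because it grows with buried area, which here varies threefold. Triplicate runs would simply reproduce it.

The calculation will therefore show the longest peptide gaining roughly three times as much as the shortest, with the others ordered mainly by buried surface. I would read that as a ranking of contact size, which does not establish their net dispersion gains. To obtain those, I would compare the dispersion energies of bound and separated states in explicit solvent, including solute–water, water–water and ion terms with matched compositions. A cheaper approximation is an apolar model with separate cavity and solute–solvent dispersion terms. I expect the differences to shrink greatly, and the order may change.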